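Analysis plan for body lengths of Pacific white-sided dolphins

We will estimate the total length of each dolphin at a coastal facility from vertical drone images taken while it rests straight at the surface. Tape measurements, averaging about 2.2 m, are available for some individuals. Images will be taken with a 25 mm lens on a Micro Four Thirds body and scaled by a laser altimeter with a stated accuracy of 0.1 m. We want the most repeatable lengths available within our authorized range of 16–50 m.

We will collect the primary images at 45 m, expecting roughly two to three times the precision obtainable at 16 m and comparable bias. Closer images are sharper, but proportional height error dominates pixel and posture errors there. We will provisionally assume 0.35 m of height error, because tilt and unreliable water returns add to the stated figure.

Since that assumption has limited support, we will photograph the taped animals on independent hovers at 16, 30 and 45 m, correct tilt, smooth spurious readings, and compare the means and standard deviations of relative error before finalizing the height.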